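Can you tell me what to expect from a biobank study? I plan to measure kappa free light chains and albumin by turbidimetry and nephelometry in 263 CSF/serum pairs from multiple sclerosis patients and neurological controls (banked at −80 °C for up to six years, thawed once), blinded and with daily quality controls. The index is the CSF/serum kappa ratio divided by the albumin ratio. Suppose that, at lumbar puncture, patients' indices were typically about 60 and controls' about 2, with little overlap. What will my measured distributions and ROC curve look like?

Both methods respond to light scattering by antibody-antigen complexes, so the first question is whether banking changes the immunoreactive protein. Free kappa chains and albumin are generally stable at −80 °C, and one thaw should have little effect. Proportional losses shared by CSF and serum also cancel. Closing a thirtyfold gap would require a severe, selective change, which these conditions make unlikely.

Kappa from blood could also supply CSF signal, but the albumin ratio largely corrects for barrier leakage. Without intrathecal synthesis, patients would have low indices like the controls, so leakage cannot plausibly mimic a value of 60.

The remaining issue is the assay floor. With serum kappa of roughly 12 mg/L and an albumin ratio of 0.005, an index of 2 corresponds to about 0.12 mg/L in CSF, and an index of 60 to about 3.6 mg/L. Many controls may fall below quantification, depending on the platform. Even substituting a limit of 0.3 mg/L would raise their index only to about 5, still far below typical patients.

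The measured distributions should therefore closely resemble those at lumbar puncture. Patients will form a broad, right-skewed group centred near 60, and controls will cluster near 2, or slightly higher if values are assigned at the assay limit. A few patients with little synthesis and a few inflammatory controls will overlap. The ROC curve should rise steeply towards the upper left corner, with an area of roughly 0.95 or higher and a useful cutoff of roughly 6 to 12, varying somewhat by method.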